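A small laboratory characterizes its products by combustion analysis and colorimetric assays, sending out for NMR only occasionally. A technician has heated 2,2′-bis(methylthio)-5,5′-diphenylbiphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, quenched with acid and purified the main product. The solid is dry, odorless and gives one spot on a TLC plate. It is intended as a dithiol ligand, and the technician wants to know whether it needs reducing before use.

Most people would run a free-thiol test and read a negative result as disulfide. However, these conditions can expel one sulfur from a 2,2′-bis(methylthio)biaryl, making the dibenzothiophene the leading candidate. It also tests negative, so the sulfur count must come first.

Combustion measures sulfur regardless of its oxidation state. For n sulfur atoms and molar mass W, the sulfur percentage is 100 × 32.06n/W. The dithiol, with W = 370.5, therefore requires 17.3%, and the disulfide, at 368.5, requires 17.4%. Removing one sulfur gives W = 336.5 and only 9.5%.

Analyze a pure sample, since residual sulfur reagent inflates the result. Ask about reduction only if the value is near 17%. A value near 9.5% supports the dibenzothiophene, which borohydride will not turn into a dithiol. On NMR, expect its bay protons as a narrow signal above about δ 8 in CDCl₃.

How generally this closure occurs is unknown. If it has happened, try shorter or cooler reactions and measure sulfur again.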